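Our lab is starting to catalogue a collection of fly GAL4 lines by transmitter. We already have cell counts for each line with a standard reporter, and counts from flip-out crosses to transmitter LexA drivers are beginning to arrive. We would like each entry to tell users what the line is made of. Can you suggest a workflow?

Measure composition directly in each parent genotype, scoring transmitter and reporter in the same animal. Use GABA staining for GABAergic cells and in situ hybridisation for ChAT and VGlut. Each fraction is the number of double-positive cells divided by all reporter-positive cells.

Your flip-out counts cannot substitute, because changing genotype and reporter can bring in neurons absent from the counted parent. Dividing then overstates the class, while subtracting understates what is left. The apparent parts can amount to nearly two whole patterns. Little is known about why or how widely this occurs, so assess every line individually.

To do so, count the parent and all three intersections under the same conditions, and compare the sum with the parent. Stain the intersections for GABA to check overlap. Distinct classes that still outnumber the parent suggest outside labelling, while a matching sum does not exclude it. Compare anatomy and brightness, and include controls without FLP.

Entries awaiting direct measurement should show only driver names, genotypes, counts, spread and sample sizes.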